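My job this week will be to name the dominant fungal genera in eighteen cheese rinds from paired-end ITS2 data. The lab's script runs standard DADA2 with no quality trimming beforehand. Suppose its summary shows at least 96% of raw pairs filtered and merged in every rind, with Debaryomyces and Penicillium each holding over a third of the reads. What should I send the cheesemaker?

I know an abundant genus can vanish when its reads develop bad tails and fail filtering or merging, as Trichoderma does in ant gardens. That is what Trimmomatic SLIDINGWINDOW:5:20 on raw reads corrects. But losing an abundant genus that way means losing many pairs, and here no rind loses more than 4%. Even if every discarded pair belonged to one missing genus, it would come nowhere near the leaders. I have no reason to reprocess. I'll report Debaryomyces and Penicillium as dominant, straight from the standard table.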